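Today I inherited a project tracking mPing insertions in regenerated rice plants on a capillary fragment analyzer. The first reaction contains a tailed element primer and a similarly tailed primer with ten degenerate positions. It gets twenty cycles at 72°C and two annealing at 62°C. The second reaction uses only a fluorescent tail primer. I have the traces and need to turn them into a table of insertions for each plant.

My first thought is that the dye labels anything with a tail, so the instrument cannot distinguish junctions from fragments made by the degenerate primer alone. Given all its possible sites, should I move the label to a nested element primer?

That reasoning treats available sites as though they were all primed. Here the degenerate primer gets just two cycles, with each variant at roughly a millionth of the total concentration. Background has to succeed twice in that window. An element flank, already copied over twenty cycles, has to succeed once. Tail amplification should roughly preserve the resulting advantage, whatever detector follows it. I will therefore treat distinct peaks as junctions and keep the two-cycle window fixed, even for weak samples.

Before scoring, I will put each first-round primer through the whole workflow alone. A low, broad signal is tolerable. Distinct peaks from the degenerate primer mean dropping to one permissive cycle.

The support is limited to one maize element family, and the priming probability is unmeasured. I will clone some unlabeled products and look for mPing sequence between the primer and the flank. Missing peaks will go into my table as "not detected."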